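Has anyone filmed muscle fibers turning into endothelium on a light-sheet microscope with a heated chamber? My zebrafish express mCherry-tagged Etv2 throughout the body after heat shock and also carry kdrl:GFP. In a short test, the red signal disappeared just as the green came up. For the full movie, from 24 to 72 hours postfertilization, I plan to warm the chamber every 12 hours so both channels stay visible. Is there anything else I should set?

Set the chamber to warm just once, to 38.5°C for 30 minutes at the start. Red giving way to green is the expected sequence: the protein peaks at around 3 hours and fades by about 8, when the reporter emerges.

Topping it up is likely to erase what you came to film. Embryos normally use Etv2 only briefly. One pulse yields clear ectopic GFP at 72 hours, but four on your timetable yield next to none, along with faint native vessels and cardiac edema. To keep fibers visible, use a separate muscle lineage label.

Before booking a long session, try one, two and four pulses in dishes, matching start and imaging ages and heating Etv2-negative siblings identically. The effect is known only qualitatively, and nobody is sure why the signal disappears. If cells dim in your movie, keep tracking them and stain for apoptosis afterward.

You may see human cell protocols that leave ETV2 on for days. That can work in culture, where it should be tested with and without withdrawal, but it does not justify reheating embryos.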